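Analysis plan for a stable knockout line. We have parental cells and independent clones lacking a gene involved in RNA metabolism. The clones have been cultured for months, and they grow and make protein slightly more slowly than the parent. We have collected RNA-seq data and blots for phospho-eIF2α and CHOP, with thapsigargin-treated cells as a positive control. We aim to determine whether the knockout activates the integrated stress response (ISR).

The defect is mild and months old, so any activation could leave these markers unchanged. Thapsigargin shows only that large responses are detectable.

We will therefore measure ATF4 translation by flow cytometry, using a red fluorescent protein behind ATF4's upstream open reading frames and GFP under a separate copy of the same promoter. Each sample's median red/GFP will be divided by the same-day vehicle-treated parental median. We will infer activation if this value reproducibly exceeds 1 across clones, falling GFP does not explain it, and both the ISR inhibitor ISRIB and gene re-expression reverse it.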